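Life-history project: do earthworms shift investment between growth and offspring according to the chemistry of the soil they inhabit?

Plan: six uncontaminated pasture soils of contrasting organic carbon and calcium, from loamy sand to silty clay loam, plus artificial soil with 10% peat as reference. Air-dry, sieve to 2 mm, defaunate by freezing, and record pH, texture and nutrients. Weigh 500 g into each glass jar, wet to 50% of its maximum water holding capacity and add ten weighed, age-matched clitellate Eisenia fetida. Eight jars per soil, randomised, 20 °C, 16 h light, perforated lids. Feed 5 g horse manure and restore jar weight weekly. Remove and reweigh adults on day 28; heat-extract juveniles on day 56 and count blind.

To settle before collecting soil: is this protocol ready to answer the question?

Attributing a shift in growth or reproduction to soil chemistry requires the jars to be comparable in other respects that matter to worms. Temperature, density, age and food ration are matched. Freezing removes resident animals, and although drying releases a flush of nutrients, weekly manure should outweigh it as food. That manure may soften differences between soils, and Eisenia fetida is a compost species, but these points chiefly limit sensitivity and generalisation.

Moisture looks equally well controlled, yet half of maximum water holding capacity does not mean equally available water. Worms exchange water through their skin according to how tightly the soil holds it. At half capacity, a loamy sand can be comfortably moist, while a silty clay loam holds much of its water in fine pores at far greater suction. Organic matter changes this relationship too, so the error tracks one of the variables under study. Restoring jar weight weekly simply maintains the mismatch, and the peat reference cannot correct it.

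The consequences reach both outcomes. Adult fresh weight is mostly water, so differences in hydration can resemble growth. Drier conditions can also reduce cocoon production and hatching, lowering juvenile counts. Because those responses need not be proportional, moisture alone could create an apparent shift between growth and offspring.

Even with moisture matched, six field soils differ together in carbon, calcium, pH and texture. Recording these properties cannot separate their effects with so few soils, and additional jars only sharpen each soil's mean.

The protocol is therefore not quite ready, and two changes are warranted. First, measure water retention for each sieved soil, including the reference, and wet all of them to one matric potential, roughly minus 10 kPa, maintaining the corresponding jar weights. Second, frame the outcome as differences among soils associated with their chemistry, rather than as an effect of carbon or calcium. It is very likely that the present wetting rule gives unequal water availability, although the size of the resulting bias is uncertain.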